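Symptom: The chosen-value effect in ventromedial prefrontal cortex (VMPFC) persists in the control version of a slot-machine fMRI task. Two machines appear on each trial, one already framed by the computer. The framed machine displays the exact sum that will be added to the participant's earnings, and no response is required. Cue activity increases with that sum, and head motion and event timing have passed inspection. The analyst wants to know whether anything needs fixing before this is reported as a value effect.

**Possible cause:** A chosen-value regressor can pick up decision confidence when participants select among options they are learning about. Better options bring greater certainty of being right, which VMPFC also follows. The remedy in those designs is to gather trial-by-trial confidence ratings and fit them together with value, both z-scored, in the same GLM.

**Diagnosis:** In this version, the computer makes the selection and the payment is printed on the screen. Participants neither judge which machine is better nor estimate what it will pay. There is no confidence in a choice that could rise with the sum, so that cause is excluded.

**Action:** Keep the standard model, without adding a rating screen. Use the displayed sum as the parametric modulator at cue onset, retain the usual motion regressors, and extract the coefficient from an independently defined VMPFC region. Run a one-sample t-test across participants. If the effect holds, report that activity scales with the announced payment. Confine that conclusion to this version, since any free-choice learning runs need their own assessment.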